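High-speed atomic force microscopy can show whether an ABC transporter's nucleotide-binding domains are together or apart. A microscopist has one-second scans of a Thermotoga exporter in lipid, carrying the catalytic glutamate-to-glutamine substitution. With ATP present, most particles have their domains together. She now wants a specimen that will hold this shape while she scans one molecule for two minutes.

Brief scans sample occupancy, p = τ_closed/(τ_closed + τ_open). Shrinking both lifetimes equally leaves p unchanged, so abundance cannot establish persistence.

Wild type exits through hydrolysis, giving τ_closed ≈ 1/k_hydrolysis + 1/k_reopening. The mutant exits backward, giving 1/k_reverse. With fast hydrolysis and similar opening rates, these lifetimes coincide.

Survival follows exp(−t/τ_closed), so even odds over 120 seconds require about 175 seconds.

She should therefore measure occupancy and dwells in long movies of both mutant and vanadate-treated wild type, since vanadate can also fail. A suitable specimen meets that threshold and clearly outlasts untrapped wild type.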